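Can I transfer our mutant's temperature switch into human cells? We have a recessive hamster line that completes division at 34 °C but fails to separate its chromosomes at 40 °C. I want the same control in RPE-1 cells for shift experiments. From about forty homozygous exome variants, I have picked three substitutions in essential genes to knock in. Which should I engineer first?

Best answer: Hold off until you know the cause, because there may be no heat-labile allele to copy. Your line could be missing a protein that is only necessary at high temperature. In that case you would need a knockout, and all three knock-ins could be passengers.

Return to the full list, remove parental variants, and include hemizygous calls. Leave nonsense, frameshift and canonical splice alleles in contention, and let no gene lose rank because cells survive without it at 37 °C. Shortlist by function in chromosome segregation and surrounding events, representing both damaged dispensable genes and conserved substitutions in essential ones.

Find the gene whose wild-type cDNA rescues at 40 °C while its mutant cDNA does not. Check for its protein at 34 °C, then knock it out in the hamster parent at 34 °C and compare growth at 34, 37 and 40 °C. If the knockout is heat-sensitive and re-expression repairs it, try a knockout in RPE-1. If the gene is needed even in the cool, try the causal allele.

Little is known about how well such thresholds transfer between cell types, so test your edited cells across temperatures beside unedited controls.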